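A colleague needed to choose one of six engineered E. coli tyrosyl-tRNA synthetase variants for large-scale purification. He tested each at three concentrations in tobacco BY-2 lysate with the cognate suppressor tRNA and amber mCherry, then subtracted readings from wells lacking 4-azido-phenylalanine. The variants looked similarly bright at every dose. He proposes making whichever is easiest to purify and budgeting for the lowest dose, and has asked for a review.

This proposal could commit us to purifying a variant that does nothing. Uniform brightness looks like six good enzymes in excess, but BY-2 lysate can suppress amber codons with just this tRNA and the azide. Its own synthetases are the likely cause, although that mechanism is unconfirmed. Subtracting analogue-free wells leaves the host signal intact, because it needs the analogue too.

Before choosing, he should repeat each titration with a zero-enzyme point that retains both tRNA and azide. The plate also needs a blank without template and an mCherry reference without the amber codon. After blank correction, he should subtract the zero-enzyme signal from each complete reaction and divide by the reference. Only variants with a repeatable positive gain belong on the shortlist.

If wells with and without enzyme are nearly as bright as the reference, real differences may be hidden. He should then lower the azide or tRNA concentration and titrate again. Should the zero-enzyme wells prove dark, his original comparison stands. The choice of variant and dose should wait for that control.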